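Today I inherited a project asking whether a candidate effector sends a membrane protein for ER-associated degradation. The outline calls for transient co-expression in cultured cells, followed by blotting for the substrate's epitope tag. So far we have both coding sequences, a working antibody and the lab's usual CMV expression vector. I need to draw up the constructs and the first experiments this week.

It would be easy to put both genes in the usual vector, but could I believe a negative result? The effector only brings substrate to the machinery. If I make more substrate than the cell can ubiquitinate and extract, most may survive despite being bound, and raising the effector will not fix the shortage. Substrate level is therefore my first decision.

1. I will pick the promoters independently, using CMV for the effector and something more moderate for the substrate. SFFV U3 is a sensible choice in HeLa, though I need to check its output in our line. I will not rely solely on diluted CMV DNA, which can still overload single cells.

2. I will titrate substrate, initially over 50 to 500 ng per well in a six-well format, without changing total DNA. I want the faintest band I can measure with confidence.

3. Only afterward will I adjust the effector. Too high a ratio could make even a resistant substrate disappear. If a ligand turns out to be required, my dose must leave the untreated signal intact.

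4. I will clone an unrelated protein with an identical tag and backbone. Fraction remaining will be the substrate's with-effector/without-effector ratio divided by the control's. For a ligand, I would use treated/untreated ratios.

5. I will plot that fraction against substrate expression. A decline toward the low end means high expression was disguising degradation, so I will work on the flat part. Any claim of resistance needs a known sensitive substrate beside it.

6. I will confirm destruction by chase, because even an unchanged surface pool can conceal heavy loss of new protein.

I should remember that saturation is a probable explanation drawn from qualitative work on a single system. I will make a CMV substrate too, for co-immunoprecipitation as evidence of binding alone. If it passes step 5, I can also use it to measure degradation.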